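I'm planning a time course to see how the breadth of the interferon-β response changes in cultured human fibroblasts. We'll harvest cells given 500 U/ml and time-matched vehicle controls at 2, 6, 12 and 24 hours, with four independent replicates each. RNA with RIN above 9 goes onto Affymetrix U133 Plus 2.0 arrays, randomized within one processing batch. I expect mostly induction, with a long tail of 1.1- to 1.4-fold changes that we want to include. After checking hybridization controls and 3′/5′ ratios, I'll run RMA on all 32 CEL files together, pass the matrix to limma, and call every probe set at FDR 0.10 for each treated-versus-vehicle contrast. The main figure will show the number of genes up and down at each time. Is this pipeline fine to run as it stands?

The cells and RNA raise little concern. Time-matched vehicles absorb changes from confluence and handling, high RNA integrity and the 3′/5′ checks cover degradation, and randomization within one batch keeps processing from tracking treatment. Loading equal amounts of RNA would conceal a change in total RNA per cell, but that is an ordinary limit of relative expression measurements.

The intensities then enter RMA, whose quantile normalization forces every array to have the same distribution. That is harmless when changes are few or roughly balanced. Here they are expected to be mostly upward, with a long tail, so treated arrays may truly have a different distribution. As induced transcripts climb the ranks, unchanged transcripts that they pass are assigned lower values. Some real induction can thereby become apparent repression of other genes, while weak increases shrink. Hybridization and degradation checks would not reveal this.

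Such shifts would hardly matter with a twofold cutoff, but this analysis deliberately includes 1.1-fold changes, only about 0.14 on the log2 scale. The bias would recur across replicates, so limma could treat it as signal, and FDR control does not protect against a systematically displaced null. It would also tend to be greatest when induction is broadest. The figure therefore risks showing a convincing wave of repression that partly mirrors the induction, along with too few weakly induced genes. Its size cannot be known beforehand, and some repression may well be real.

At the final step, probe sets become gene counts. Many genes have several probe sets on this array, so the tally must be of unique genes, but that is bookkeeping and does not alter the design.

The experiment can proceed, but the pipeline should not run unchanged. Confidence is high that default normalization is a poor match for this figure, though the distortion may prove modest. Keep RMA background correction and summarization, and replace the quantile step with normalization fitted to a large set of stable probes spanning the intensity range and excluding known interferon-responsive genes. Then compare the up and down counts with those from standard RMA, and report small decreases that appear only under quantile normalization as unconfirmed.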